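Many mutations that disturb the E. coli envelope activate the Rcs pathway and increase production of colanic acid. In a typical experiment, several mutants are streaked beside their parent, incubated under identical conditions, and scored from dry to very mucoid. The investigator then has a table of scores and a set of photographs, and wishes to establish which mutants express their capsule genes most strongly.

Plates alone cannot settle this question. Mucoidy suggests that polymer is being made, but its degree can depend mainly on how much is shed. A strain with anchored capsule may look unremarkable while expressing the genes several times more strongly than a slimy neighbor. This has been examined in few strains and does not justify an inverse ranking.

Measure expression directly in broth that matches the plate medium and temperature, during both exponential and stationary growth. Quantify *wza* and *rprA* by RT-qPCR, and normalize to 16S rRNA and then to the parent.

Check cell recovery first, because anchored capsule can hinder sedimentation. Centrifuge 1 ml at 3,300 × g for 10 minutes and divide mid-depth turbidity by the initial reading. A ratio well above the parent's warns that decanting will lose cells.

To interpret the colonies, assay polymer-bound fucose in whole culture and in its cell-free liquid. The cell-free value divided by the total is the shed fraction. When only plates are available, describe their appearance and report the expression order as undetermined.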